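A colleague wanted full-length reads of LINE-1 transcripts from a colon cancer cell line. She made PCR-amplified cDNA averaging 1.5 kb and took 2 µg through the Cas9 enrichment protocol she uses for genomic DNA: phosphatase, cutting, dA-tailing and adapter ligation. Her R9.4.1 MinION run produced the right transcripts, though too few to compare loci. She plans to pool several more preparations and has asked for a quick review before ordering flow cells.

Phosphatase alone is the standard way to silence background, but it leaves 3′ hydroxyls intact. These apparently join one adapter strand, carrying along adapters that occupy pores without delivering reads. Her cDNA has twenty times the ends of an equal mass of 30 kb DNA, so expect over half the available pores to show adapter. Further preparations would repeat the problem.

She should first block those ends. Incubate 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Inactivate for 20 minutes at 75 °C, bead-purify, and then dephosphorylate and cut.

Because Cas9 clings to one cut end, she should also digest it with thermolabile protease, then heat-inactivate the protease before dA-tailing. Digestion alone can roughly quadruple yield.

The evidence is limited to abundant repeats on R9.4.1, so she should compare the first 30 minutes of pore states with her earlier run. Adapter occupancy should almost disappear.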